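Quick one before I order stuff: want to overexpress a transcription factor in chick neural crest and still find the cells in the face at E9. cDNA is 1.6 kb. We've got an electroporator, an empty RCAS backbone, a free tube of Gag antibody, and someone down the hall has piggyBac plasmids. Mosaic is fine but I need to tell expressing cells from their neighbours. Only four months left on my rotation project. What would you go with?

I'd electroporate piggyBac carrying your factor and a fluorescent reporter. It integrates, so it lasts to E9, and it doesn't spread to neighbours. Your cDNA fits in RCAS, but adding GFP pushes the roughly 2.4 kb limit, and Gag staining doesn't prove that a cell expresses your factor.

1. Ask down the hall for a CAG-driven transposon, the transposase helper and a GFP-only control. Clone your factor with IRES-nuclear GFP, or use 2A if it tolerates a few extra residues.
2. Start with 1 to 2 µg/µl transposon and 0.5 to 1 µg/µl helper, plus Fast Green.
3. Fill the cranial neural tube at HH8 to 9, before the crest leaves. Try five 50 ms pulses at 15 to 20 V, with electrodes 4 mm apart.
4. Check the next day for GFP in migrating crest, then reseal well. Allow for losing half or more by E9.
5. Stain E9 sections with anti-GFP, and confirm once that green cells overexpress the factor.

Run the GFP-only pilot while you clone, so you know about survival and labelling within a month. Collect some experimental embryos at E3 too, because constant expression may block migration or kill cells. If it does, switch to a doxycycline-inducible piggyBac. RCAS with an epitope-tagged factor is the better fallback if you end up needing broad coverage. In that case stain for the tag, since even uninfected SPF embryos can make their own Gag in patches that look like infected clones.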